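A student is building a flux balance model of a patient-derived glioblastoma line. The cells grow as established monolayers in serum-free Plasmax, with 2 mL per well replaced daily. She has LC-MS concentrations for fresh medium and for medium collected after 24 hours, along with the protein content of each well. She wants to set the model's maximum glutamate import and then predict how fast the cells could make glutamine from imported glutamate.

**1. Can her two concentrations set the maximum import?**

Probably not. Plasmax contains only about 100 µM glutamate, and these astrocyte-like cells, equipped with the transporter SLC1A2 and glutamine synthetase, can clear it within about 3 hours. Each feed then gives a short pulse followed by about 21 hours near zero. Her subtraction would return the roughly 200 nmol she supplied, however fast the cells took it. Dividing by 24 hours gives a lower bound that may be eightfold or more below the real rate. Entered as a maximum, it would wrongly restrict glutamine synthesis from imported glutamate.

**2. How should she obtain the rate?**

She should keep her usual density and volume and sample at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding, with cell-free wells in parallel. After correcting for cell-free changes, she fits only the early, approximately linear decline.

Uptake (nmol/h/mg) = fall (µM/h) × volume (mL) ÷ cell protein (mg).

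Several fitted points must sit well above the detection limit, and removing the last should barely alter the slope. If either check fails, she needs earlier samples or more medium. She should also measure glutamine, whose secretion would be consistent with the conversion she is modeling.

**3. Should the model apply that rate all day?**

It should apply only while glutamate lasts. Depletion time is the starting concentration divided by the hourly fall, and it scales roughly with medium volume per cell. She should model a fed phase up to that time and a depleted phase with almost no net import afterward. Any treatment comparisons of uptake belong in the fed phase.

Evidence for the 3-hour figure is limited, and laboratories report mixed results. Sparse cultures, larger volumes and spheroids may differ, so her own time course should decide where the phases divide.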